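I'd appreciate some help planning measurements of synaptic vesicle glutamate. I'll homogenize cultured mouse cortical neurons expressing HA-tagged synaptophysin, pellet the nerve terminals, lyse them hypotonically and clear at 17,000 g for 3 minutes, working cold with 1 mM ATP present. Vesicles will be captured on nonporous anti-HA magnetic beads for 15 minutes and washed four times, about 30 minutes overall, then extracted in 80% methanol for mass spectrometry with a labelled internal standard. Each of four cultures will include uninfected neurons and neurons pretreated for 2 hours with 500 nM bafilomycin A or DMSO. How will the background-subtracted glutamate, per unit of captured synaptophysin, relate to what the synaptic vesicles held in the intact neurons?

The measurement depends on capturing the right compartment and keeping its contents inside. Synaptophysin is among the most abundant synaptic vesicle proteins, and you enrich for terminals before lysis. The 17,000 g spin removes most mitochondria and unbroken terminals, while nonporous beads trap little soluble material. The uninfected neurons then measure whatever sticks independently of the tag.

Some tagged synaptophysin will sit in endosomes, and these share the vacuolar proton pump, so bafilomycin sensitivity alone cannot identify the organelle. Could they supply much of the signal? They would need to be captured in quantity and be rich in glutamate. Glutamatergic vesicles use VGLUT transporters to concentrate it to roughly 100 mM, whereas ordinary endosomes and lysosomes have no comparable loading system and probably hold a few millimolar at most. Even if they made up a fifth of the captured volume, they would contribute only around 1% of the glutamate on those rough figures. They are too small a source to change the interpretation.

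Retention is also favoured by your conditions. Glutamate is charged and crosses bilayers poorly, cold slows transporter-mediated efflux, and 30 minutes is a short isolation. The cold and the large dilution of cytosol likewise limit new uptake after lysis. Two hours of bafilomycin in living neurons should substantially deplete the vesicles, so expect that sample to fall towards the uninfected background while DMSO samples stay well above it.

Your background-subtracted glutamate per unit of synaptophysin should therefore be a good relative measure of what the synaptic vesicles held, averaged over the tagged population. Any loss during washing will put the absolute amount somewhat below that in the intact neurons, but with matched handling times you can compare conditions directly and treat the bafilomycin-sensitive signal as vesicular glutamate.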